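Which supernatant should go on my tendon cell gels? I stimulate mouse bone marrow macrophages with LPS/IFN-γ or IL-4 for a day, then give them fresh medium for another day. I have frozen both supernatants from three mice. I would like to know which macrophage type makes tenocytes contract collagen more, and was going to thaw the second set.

Inflammatory macrophages can release most of their TNF-α and related cytokines within the first day, so your second set may have lost what distinguishes the groups. The first set retains those signals, but also contains stimulants that can affect contraction themselves.

Assay both sets for TNF-α, IL-1β, IL-18, IL-6, IL-12, MCP-1, TGF-β and your stimulating cytokines. Mice lack IL-8, so consider CXCL1 instead. Support for this approach comes from limited work with human THP-1 cells, which makes checking your own timing essential. If the distinguishing factors persist, the second set may do.

Otherwise, add recombinant mouse proteins to fresh medium at each group's mean first-day concentrations, leaving out the stimulants. At matched serum, give gels plain medium, first-day supernatant, stimulants alone, your mixture, or mixture plus stimulants. Incubate the stimulants without cells for 24 hours beforehand to mimic their decay.

Mixture plus stimulants should contract gels about as much as first-day supernatant does. If so, compare the mixtures alone to answer your question. If not, look for missing factors or wrong active doses.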